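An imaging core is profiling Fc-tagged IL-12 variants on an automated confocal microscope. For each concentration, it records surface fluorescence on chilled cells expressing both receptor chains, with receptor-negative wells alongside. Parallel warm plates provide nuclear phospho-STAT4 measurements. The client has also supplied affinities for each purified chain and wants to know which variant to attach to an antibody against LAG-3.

Start with what generates each image. Surface fluorescence reports bound molecules, B. Below saturation, signaling is roughly S = B × e, where e is the efficiency with which a bound molecule assembles an active receptor.

A mutation can lower S through either factor, so potency cannot distinguish them. Neither can affinity for one chain, since its partner may sustain B.

An antibody chiefly improves capture. If poor capture has lowered B, anchoring can restore signaling. If B is normal and e is low, the cytokine is already tethered and its defect remains.

The selection rule follows. Calculate B as fluorescence per receptor-positive cell minus fluorescence per receptor-negative cell, with no targeting antibody attached, across doses that saturate wild type. Choose variants with greatly reduced B that still activate STAT4 at high doses, examining p40 variants first. Confirm binding on activated T cells.

This model is inferred from few designs. Test it by measuring EC50(irrelevant fusion) / EC50(LAG-3 fusion), which should substantially exceed one only on cells expressing LAG-3.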